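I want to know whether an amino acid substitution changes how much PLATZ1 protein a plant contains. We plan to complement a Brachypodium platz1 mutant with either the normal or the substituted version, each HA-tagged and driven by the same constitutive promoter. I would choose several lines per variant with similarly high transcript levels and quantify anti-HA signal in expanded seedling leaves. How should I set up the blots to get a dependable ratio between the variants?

Leaf extracts are the customary material, but they could leave you with two blank lanes and no ratio. In wheat, constitutively expressed HA-tagged PLATZ1 is undetectable in expanded seedling leaves despite plentiful transcript, while shoot apices with their nodes and newly elongating stems give bands. Brachypodium might do likewise, so settle the tissue first.

Take one line per variant and blot equal total protein from leaves and from wherever the native gene is most active, with apices and young stems as candidates. Include the same tissues from untransformed plants and an HA-positive control.

If the leaves are blank, make leaf protoplasts from those lines, add 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. A band that emerges with this proteasome inhibitor shows that the cells can make the variant. Keep those treated samples out of your abundance comparison.

For the ratio, harvest one untreated tissue that gave a specific band, at a single stage in all lines. Measure transcript there too, and compare unsaturated signals normalized to total protein.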